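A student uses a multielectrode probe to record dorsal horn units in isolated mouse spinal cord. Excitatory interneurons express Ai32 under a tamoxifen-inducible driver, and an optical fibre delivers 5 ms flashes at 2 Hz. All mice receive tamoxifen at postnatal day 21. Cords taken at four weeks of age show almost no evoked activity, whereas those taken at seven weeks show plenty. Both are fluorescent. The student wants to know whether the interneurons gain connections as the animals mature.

**Question 1. Does the difference demonstrate circuit maturation?**

It does not, because the younger mice had one week to make opsin and the older mice had four. At one week, expect that light may only nudge the membrane, with useful spiking taking around three weeks. Identical wiring could therefore produce both results. Fluorescence does not establish that a cell can be fired, and an extracellular probe cannot reveal its subthreshold response.

**Question 2. How should the comparison be redesigned?**

Above all, give both groups the same delay, lasting at least three weeks. For example, induce at day 14 for recording at five weeks and at day 28 for recording at seven. Keeping the four-week group would require still earlier induction.

Evidence for this delay is limited to one driver in juvenile mice, so calibrate it with a patch electrode. Measure peak current in fluorescent cells during 500 ms of light at −70 mV, plot it by day after induction, and check that the age groups are comparable.

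Then estimate the effect of a flash as ΔV ≈ I × R × (1 − exp(−t/τ)). With current I = 15 pA, input resistance R = 1 GΩ, duration t = 5 ms and membrane time constant τ = 40 ms, the answer is about 1.8 mV, which is unlikely to fire a resting cell.

**Question 3. After a sufficient delay, is 2 Hz a safe rate?**

That must be measured. Some populations miss spikes at 2 Hz even with constitutive expression, while others manage 10 Hz. The contributions of cell type, lighting and preparation are unresolved. At each age, determine spike probability and jitter from rest at 0.1, 2 and 10 Hz, using the same fibre in whole cord.

Begin mapping with ten 5 ms flashes at 0.1 Hz, and interpret silence only once presynaptic firing is confirmed. To claim direct connections, patch the targets, look for brief, constant latencies and test with tetrodotoxin plus 4-aminopyridine. Demanding high-frequency following could discard real inputs.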